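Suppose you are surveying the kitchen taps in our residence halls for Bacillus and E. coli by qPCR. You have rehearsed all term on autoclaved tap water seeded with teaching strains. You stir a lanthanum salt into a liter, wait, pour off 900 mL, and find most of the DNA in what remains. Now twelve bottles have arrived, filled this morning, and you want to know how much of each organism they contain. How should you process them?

Put bicarbonate in first. Your rehearsals told you about autoclaved water, and in fresh tap water the same treatment may concentrate nothing. We suspect too little alkalinity, though that isn't settled. And leave the pH meter alone, because shifting between 7 and 9 won't help.

Each liter gets 1.68 grams of sodium bicarbonate, which is 20 millimolar. Once that dissolves, bring lanthanum chloride to 0.2 millimolar. Stir for twenty minutes, settle for an hour, remove the top nine tenths, and mix the rest thoroughly.

The evidence here is thin, so before touching those bottles, try spiked, unautoclaved water in replicate at zero, 10 and 20 millimolar bicarbonate. Assay both layers, multiply each concentration by its volume, and divide the amount in the floc by the total. Ten percent is what you'd get by doing nothing. Above sixty is good, and if you can't get there, consider filtering.

Do this separately for each organism, since some species leave half or more behind even with bicarbonate. For actual counts, you also need recovery relative to a directly extracted spike.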